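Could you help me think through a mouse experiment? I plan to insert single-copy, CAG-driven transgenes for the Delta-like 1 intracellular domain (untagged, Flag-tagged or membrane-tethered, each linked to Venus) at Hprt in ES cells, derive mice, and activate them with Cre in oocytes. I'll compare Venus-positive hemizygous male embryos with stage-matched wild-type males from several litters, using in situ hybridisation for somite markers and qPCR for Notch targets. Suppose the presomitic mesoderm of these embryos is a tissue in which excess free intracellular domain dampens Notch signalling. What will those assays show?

Let's follow the construct into the embryo. Oocyte Cre activates it from the outset, and using males avoids mosaic X inactivation at Hprt. Flag could alter the fragment, but we have the untagged version for comparison.

Could one copy of an unstable fragment fail to give an excess? Venus confirms expression without necessarily reporting fragment abundance, so a western blot is worthwhile. However, CAG is strong and makes free domain continuously, whereas embryos release it from only a fraction of their Delta-like 1. Both pools face degradation, so ours would have to be far less stable to erase that advantage, which seems unlikely.

Then we have the dissection. Presomitic mesoderm is a small part of the embryo, so we should use caudal tissue for qPCR to avoid diluting the change, and avoid Hprt as a reference gene.

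Under your assumption, we expect the untagged and Flag-tagged embryos to show reduced Notch targets such as Lfng, Hes5 and Hey1. Somite polarity should be disturbed, with weaker or blurred Uncx and Tbx18 stripes and, if inhibition is strong, irregular boundaries. The tethered line should look near wild type unless its domain is released or also acts at the membrane.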